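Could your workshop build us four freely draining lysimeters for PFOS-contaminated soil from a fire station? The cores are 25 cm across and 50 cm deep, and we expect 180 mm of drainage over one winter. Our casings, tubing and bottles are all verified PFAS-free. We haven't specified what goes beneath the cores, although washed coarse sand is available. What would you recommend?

The usual concern is contamination from fittings, which your verified materials take care of. The open question involves putting a porous support in the path of a trace compound. Supports present a lot of surface, and many weak contacts can add up to substantial capture. Biochemists see this when the growth factor FGF1 sticks to beads that are only supposed to anchor its receptor.

In your case a sand bed would capture PFOS leaving the core, and the bottles would understate the threat to groundwater. The peculiarity of PFOS is that it collects at the air-water interfaces that form as sand drains, so washing the sand is no protection. Allow roughly 65 mm of drainage for it to cross each centimetre, with severalfold uncertainty. Just 3 cm could use up your winter.

We propose seating the cores directly on fine stainless mesh backed by a perforated plate. If they need a bed, we will use the least coarse gravel possible, aiming for a delay under 18 mm, a tenth of your drainage. As the mesh design has not been validated, please trickle PFOS and bromide through a prototype base at your field rate, keeping it unsaturated. The two should arrive nearly together. In spring, extract any gravel with its pore water and add that PFOS to the soil and leachate totals.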